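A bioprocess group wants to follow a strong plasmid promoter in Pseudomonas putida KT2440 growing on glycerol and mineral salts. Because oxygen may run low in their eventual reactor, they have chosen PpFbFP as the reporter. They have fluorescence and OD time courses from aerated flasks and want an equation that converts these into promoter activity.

Prefer iLOV, and compare it aerobically with GFP, matching promoter, vector, host, and medium.

To see why, let c be background-corrected fluorescence/OD. With synthesis p, flavin-loaded fraction f, growth rate μ, and degradation rate k, approximately dc/dt = fp − (μ + k)c. Writing s for the slope of ln(c) gives c(μ + s) = fp − kc.

Thus degradation, or possibly flavin shortage, can lower c while p stays constant. Strongly expressed PpFbFP drifts downward in E. coli on minimal glycerol. Whether Pseudomonas behaves likewise is uncertain, so credit the promoter only with trends that GFP reproduces.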